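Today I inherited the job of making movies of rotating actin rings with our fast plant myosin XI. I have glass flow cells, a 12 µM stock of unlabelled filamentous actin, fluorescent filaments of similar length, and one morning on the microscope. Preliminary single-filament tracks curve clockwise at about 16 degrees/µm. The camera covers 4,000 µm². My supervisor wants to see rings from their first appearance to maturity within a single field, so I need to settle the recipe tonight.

I should load only about 15 filaments/µm² and confirm that by counting. Using the stock neat is tempting because collisions build rings. But the actin will initially travel along the perfusion axis, and packed filaments apparently have trouble turning out of that traffic. At a few times my target, I could wait half an hour or more for occasional rings, quite possibly outside my field.

My first task is to raise the motor concentration with sparse actin until curvature levels off. If it stays at 16 degrees/µm, the single-filament circle is 115/16, or about 7 µm across, and I should expect rings somewhat larger than that.

Next I will dilute the stock fivefold to 2.4 µM and include one fluorescent filament per 400 total. I will let this bind in ATP-free buffer and flush out the loose actin. Density is the visible count divided by both area and labelled fraction, so I want about 150 visible filaments: 150/(4,000 × 0.0025) = 15. If I count several hundred, I will make a fresh cell with less.

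ATP goes in after the flush. I will add it gently, although the benefit of that is unproven. I will omit methylcellulose, since 0.5% or more makes rings unstable, and bundling proteins, which can alter their size and timing.

The movie will start with ATP addition and last twenty minutes under weak illumination. Rings seen in the first five minutes may dissolve, so scoring waits until after ten. Each must remain in place and rotate clockwise, though roughly one filament in ten may oppose the rest.

If I still have streams, I will reduce the actin and examine my flushing. If I have only solitary circlers, I will increase it. Fifteen is a thinly supported starting value with no known lower bound, so I will keep spare cells for adjustment.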